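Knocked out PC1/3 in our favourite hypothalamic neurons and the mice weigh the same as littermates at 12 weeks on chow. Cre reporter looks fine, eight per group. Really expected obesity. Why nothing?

My first suspicion is that PC1/3 hasn't gone from enough of the cells. Reporters often recombine more readily than a floxed gene, so yours shows Cre activity without proving Pcsk1 deletion. I'd consider these in order:

- Deletion may be incomplete. Check reporter-positive cells by immunostaining or an in situ probe against the floxed exon. If many retain expression, move to flox/null animals.
- Twelve weeks on chow may be too mild a test. Eight per group will miss modest differences, especially with mixed sexes. Measure fat mass, food intake and glucose tolerance, follow weights to six months, and try 45 to 60% fat diet for 8 to 12 weeks with about 12 to 15 per sex and genotype.
- The circuit may have compensated during development, or PC2 may be supplying enough active peptide. Measure precursor and mature peptides, and delete in adults with an inducible Cre or a suitably targeted AAV.
- These neurons may not need PC1/3 to control weight. Obesity from global deficiency could reflect several cell types, and losing peptides with opposing effects can cancel out.

Do the staining first and keep this cohort ageing meanwhile. Include Cre-only controls next time, since some drivers affect weight themselves.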